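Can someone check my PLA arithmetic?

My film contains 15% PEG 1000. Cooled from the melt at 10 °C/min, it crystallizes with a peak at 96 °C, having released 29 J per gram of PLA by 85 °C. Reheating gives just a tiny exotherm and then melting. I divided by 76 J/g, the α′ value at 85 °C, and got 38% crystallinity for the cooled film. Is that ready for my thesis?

**Best answer:** It is probably nearer 29%. With that much PEG, α can form below 100 °C. Your exotherm doesn't establish otherwise, because some α′ can accumulate during reheating without producing a peak.

Treat the scans separately. For cooling, use Δhα = 45.7 + 0.74T − 0.0011T², about 101 J/g at 85 °C, and report the highest ratio of cumulative heat to Δhα. Reserve the α′ value for crystals gained on reheating. Label this an assumption, since diffraction support is narrow, or confirm it by X-raying an identically cooled film.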